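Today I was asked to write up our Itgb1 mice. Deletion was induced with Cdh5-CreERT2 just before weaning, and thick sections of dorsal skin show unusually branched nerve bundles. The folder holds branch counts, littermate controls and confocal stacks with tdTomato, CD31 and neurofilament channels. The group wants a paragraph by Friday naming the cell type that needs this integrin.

My instinct is to write "endothelium," but perineurial cells also express VE-cadherin and recombine with this line. A receptor missing from the sheath itself could change branching, though that needs testing for Itgb1. I'll reopen the stacks and check whether any red tubes lack CD31 and contain axons. Friday's paragraph will place the requirement in Cdh5-expressing cells, including endothelial and perineurial cells, with their contributions unresolved. To favor either, I need new crosses. I'll propose Krt19-CreERT for the sheath and, for vessels, a line we have confirmed leaves the sheath untouched.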